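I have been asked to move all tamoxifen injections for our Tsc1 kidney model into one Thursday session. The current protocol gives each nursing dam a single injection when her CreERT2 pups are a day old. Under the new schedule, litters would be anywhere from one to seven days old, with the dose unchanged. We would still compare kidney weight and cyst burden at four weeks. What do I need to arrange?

This timetable turns induction age into a variable. For Pkd1, one maternal injection gives measured kidney deletion of around a quarter on days 1–2, under a tenth on days 3–5 and about 1% by days 8–10. That is another allele, so I can't borrow the numbers for Tsc1. But anything similar would make cyst burden depend on the weekday of birth.

First I need a pilot using our regimen on day 2 and on every other age the schedule would allow, in separate litters. I'll take about three pups per age from different dams, add uninduced controls and harvest everything at four weeks. I'll assay Tsc1 itself in kidney, since a Rosa26 reporter won't necessarily follow it.

Next comes duplex droplet digital PCR, with one amplicon within the floxed segment, one outside it and 100 ng DNA per 25 µL. Cre-positive flox/+ littermates avoid any distortion from a null allele. For them, percent deletion is 200 × (1 − R/R0), where R is inside over outside and R0 is that ratio in wild type.

I can't stop at the ratio. Excised DNA can linger as circles for months and still register as undeleted, so even those Pkd1 figures may run low. Every age also needs an assay across the recombined chromosomal junction, calibrated on known mixtures of deleted and undeleted DNA.

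The oldest litters need the most sensitivity, and a missed session would push them beyond the first week. A 1% deletion moves the heterozygote ratio by just 0.005. I'll try junction counting for those, combining wells until I have 100 positives, or about 10% counting error, with undeleted controls setting the detection limit.

If deletion is adequate and even across the week, Thursdays will do. If it drops, I'll keep early injections or adjust the dose and measure again. For now I'm booking the pilot and leaving experimental litters on day 1.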